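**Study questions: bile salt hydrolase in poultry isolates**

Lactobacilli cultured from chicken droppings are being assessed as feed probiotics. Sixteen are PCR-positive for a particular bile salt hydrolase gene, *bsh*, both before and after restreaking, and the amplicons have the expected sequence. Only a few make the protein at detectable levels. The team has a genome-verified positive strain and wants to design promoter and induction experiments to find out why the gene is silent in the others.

**1. How can these bands arise?**

They can come from the isolate's own gene or from trace template, such as free DNA, rare carrier cells or laboratory contamination. Traces a thousand to millions of times below carrier levels can persist through five restreaks and give the correct sequence. The supposedly silent gene may simply be absent.

**2. What should be measured before studying expression?**

Measure its abundance per genome. Run replicate qPCRs for *bsh* and a single-copy chromosomal reference on equal DNA inputs, including the verified strain, a noncarrier and an extraction blank. Check melting curves, and find E = 10^(−1/slope) from each plot of Cq against log10 template. Compute R = E_bsh^ΔCq_bsh / E_reference^ΔCq_reference, subtracting the isolate's Cq from the verified strain's each time.

**3. Which isolates belong in the induction experiments?**

Use nonproducers with R near 1 or higher, once genome sequencing shows the gene in recognizable flanking sequence at chromosomal depth or above. Exclude those around 0.001 or lower, and retest several colonies from intermediate ones. These guides have limited support, so sequence an excluded isolate too.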